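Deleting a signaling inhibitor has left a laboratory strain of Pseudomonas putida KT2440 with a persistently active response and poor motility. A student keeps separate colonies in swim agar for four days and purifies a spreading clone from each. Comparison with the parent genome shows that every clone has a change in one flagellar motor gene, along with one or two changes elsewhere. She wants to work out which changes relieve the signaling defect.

Each clone descends from a lineage that won a race outward. It could gain ground by relieving the defect, by spreading better regardless of the defect, or both. Relief may be available through many genes and general improvement through just one. The most frequently hit gene therefore need not be a suppressor.

Wild type has no defect to relieve, but can still gain general improvements. It follows that she should pass independent wild-type colonies through identical plates for four days, purify their edges and sequence the isolates. After each parent's variants are subtracted, genes hit in both backgrounds are probable assay adaptations.

Suppressors should lie among the mutant-specific changes and share a function. She should group these by pathway, expecting damage to activators of the overactive response.

If a gene mutates in a fraction f of selected wild-type lineages, n independent controls all miss it with probability (1 − f)^n. Two miss it a quarter of the time at f = 0.5, so doubtful absences warrant more isolates. This reasoning yields candidates, which rebuilt alleles must confirm.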